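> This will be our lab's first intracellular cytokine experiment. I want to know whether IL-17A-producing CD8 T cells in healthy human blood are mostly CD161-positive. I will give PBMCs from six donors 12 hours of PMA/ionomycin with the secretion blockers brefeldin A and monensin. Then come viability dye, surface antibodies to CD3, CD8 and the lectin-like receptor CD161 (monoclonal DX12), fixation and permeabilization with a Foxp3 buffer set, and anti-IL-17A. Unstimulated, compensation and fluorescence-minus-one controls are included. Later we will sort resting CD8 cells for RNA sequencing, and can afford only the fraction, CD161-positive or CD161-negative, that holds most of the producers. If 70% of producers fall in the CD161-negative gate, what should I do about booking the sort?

Seventy percent sounds decisive, but the sort will classify resting cells, and my assay classifies them after twelve hours of strong stimulation. I need to know whether a cell keeps its label between those points.

Could fixation destroy the DX12 epitope? The antibody binds beforehand, so that is unlikely to explain the result. Could the gate be misplaced, or the cytokine signal be background? My compensation, fluorescence-minus-one and unstimulated controls address those, and the viability dye excludes sticky dead cells.

Now I follow a cell that starts out CD161-positive. PMA and ionomycin activate it, and I know that CD161 can be downregulated on activation. Meanwhile, brefeldin A and monensin impede delivery of replacement receptor to the surface. By the time I add antibody, that cell could be full of IL-17A and look CD161-negative, although the resting sort would have put it in the positive tube. I also know that blood CD8 cells making IL-17A are usually CD161-high, largely MAIT cells, and that these are prone to activation-induced death. Both receptor loss and selective death would push my result towards the negative gate.

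Would the unstimulated sample settle it? It could reveal an overall loss of CD161, but it cannot identify the future producers, and they are rare enough to change gates with little effect on the total. Staining CD161 after permeabilization might recover internalized receptor, but would miss any that was degraded.

I need to assign identity before stimulation. I can do a small sort without sequencing, separating resting CD8 T cells from a few of these donors with the intended CD161 gate, then stimulating each fraction separately for about five hours. The tube will record where each cell started. Multiplying each fraction's IL-17A frequency by its share of resting CD8 cells will tell me which holds most producers.

I think the positive fraction will probably win, though I have not shown that the 70% is an artefact. I will hold off booking the sequencing sort and let this small experiment choose the fraction.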